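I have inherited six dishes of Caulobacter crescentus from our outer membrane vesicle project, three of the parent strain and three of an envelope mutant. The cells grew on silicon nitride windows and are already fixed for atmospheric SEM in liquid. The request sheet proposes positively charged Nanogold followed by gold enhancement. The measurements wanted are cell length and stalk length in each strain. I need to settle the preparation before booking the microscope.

Will gold give me enough contrast? It would fall short if I were counting released vesicles, which can stay faint beside well-labeled cells, probably because they collect so little metal. That job calls for a further membrane stain of osmium, thiocarbohydrazide, osmium, uranyl acetate and lead. But this sheet asks for cell and stalk lengths, and gold alone shows cell outlines and thin appendages well. I will proceed as proposed, with 6 µM Nanogold for 20 minutes and enhancement for 10, washing after each, and then image in glucose solution.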